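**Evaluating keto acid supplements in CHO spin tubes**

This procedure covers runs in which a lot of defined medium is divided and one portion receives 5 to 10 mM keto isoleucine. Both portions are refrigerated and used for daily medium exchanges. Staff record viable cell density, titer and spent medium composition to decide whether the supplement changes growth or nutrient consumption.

Measure riboflavin in each finished portion before inoculating.

1. Assay the vitamin itself by standard addition. Keto isoleucine can deplete it in fresh medium, whereas thiamine forms adducts with little change in concentration.
2. Retest cell-free aliquots after refrigeration and incubation. Losses may exceed half at the highest dose, but their size and speed are uncertain.
3. Calculate consumption from each portion's own starting value, subtracting cell-free losses. Otherwise, chemical loss is recorded as uptake.
4. If the portions differ beyond assay variability, restore riboflavin, verify its level and compare again, because a shortage could mimic a supplement effect.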